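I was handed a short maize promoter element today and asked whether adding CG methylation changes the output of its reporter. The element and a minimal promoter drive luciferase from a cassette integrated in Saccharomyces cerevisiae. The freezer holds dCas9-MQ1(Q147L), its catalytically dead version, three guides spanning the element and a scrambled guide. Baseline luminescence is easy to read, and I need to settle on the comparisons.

Could the element be methylated before I start? That is a concern in agroinfiltrated Nicotiana benthamiana, where the leaf may get there first and I would need TET1 to expose a dependence. But this cassette is in S. cerevisiae, which has no DNA methylation of its own, so a demethylase would have nothing to remove.

I will run the methyltransferase test as usual, one guide at a time, comparing targeting/scrambled ratios between active and dead MQ1 across at least eight colonies. I will confirm editing by bisulfite sequencing and limit my conclusion to yeast.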